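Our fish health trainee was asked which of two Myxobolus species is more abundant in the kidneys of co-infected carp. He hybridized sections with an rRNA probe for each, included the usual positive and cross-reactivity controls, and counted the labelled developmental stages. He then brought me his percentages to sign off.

Most people would divide each count by their sum, as he did. However, probes that pass controls can still miss parasites in mixed infections, inflating the better-detected species' share. I asked him to stain an adjacent section from every carp with a genus-wide probe and compare its density, G, with the species densities, A and B. Any shortfall beyond the variation between repeat genus sections should be reported as unassigned, 1 − (A + B)/G. The first species' share then spans A/G to 1 − B/G, assuming only these two are present and the genus probe detects them equally.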